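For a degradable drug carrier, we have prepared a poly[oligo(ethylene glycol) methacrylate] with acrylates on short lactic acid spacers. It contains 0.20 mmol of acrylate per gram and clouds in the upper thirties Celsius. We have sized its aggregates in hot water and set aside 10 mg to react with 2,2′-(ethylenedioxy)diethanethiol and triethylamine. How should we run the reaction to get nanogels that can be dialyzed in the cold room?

Start with what holds the measured aggregates together. Hot water is a poor solvent for these chains, so they associate without any reaction. Cold dialysis removes that attraction, leaving only covalent links to preserve them.

Ten milligrams supplies 2.0 µmol of acrylate and therefore needs 1.0 µmol of dithiol, about 0.18 mg. Those acrylates sit on hydrophobic spacers and are likely to be buried during collapse. Reagents supplied in water may largely miss them, so even small, uniform particles can dissolve afterward. It follows that the reagents should be enclosed at the moment of precipitation.

Accordingly, dissolve the polymer in 20 mL of tetrahydrofuran (THF), then add 0.18 mL of 1 mg/mL dithiol in THF and catalytic triethylamine. Straight away, drip the solution into 60 mL of salt-free water at 70 °C with strong stirring. Leave it hot for two hours in a vented flask in the hood.

This reasoning is plausible but rests on limited evidence. Before dialysis, chill a portion and confirm that it still scatters, has swollen, and shrinks when reheated.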